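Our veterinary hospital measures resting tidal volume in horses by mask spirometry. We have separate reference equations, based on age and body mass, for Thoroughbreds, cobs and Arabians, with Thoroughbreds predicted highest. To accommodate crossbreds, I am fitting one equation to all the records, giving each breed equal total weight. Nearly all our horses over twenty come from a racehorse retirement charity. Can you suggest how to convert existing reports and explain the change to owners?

Start with who supplies the data at each age. Equal overall weights still leave your oldest band mostly Thoroughbred, so the fit can treat a breed difference as an age effect. A refitted curve may even pass above all three originals. Human spirometry has a parallel: pooled GLI 2023 FVC exceeds the highest 2012 prediction, the European one, beyond roughly 78 in women and 91 in men, reducing percent predicted there.

1. In each age band, calculate breed share = weight × count / sum of those products across breeds. Look for a trend.
2. Plot the new and old equations over your ages and body masses, by sex, and mark any crossings. Human crossover ages cannot tell you whether or where yours occur.
3. Convert each percentage by multiplying it by old prediction / new prediction.
4. Repeat with a fixed average of the three breed equations, and report both if interpretations change.

Until then, avoid promising Thoroughbred owners higher scores. With so few elderly cobs and Arabians, label either reference as uncertain past twenty.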